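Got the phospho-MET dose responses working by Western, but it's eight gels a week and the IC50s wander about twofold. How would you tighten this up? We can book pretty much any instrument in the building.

I'd move to a plate-based phospho-MET Tyr1234/1235 assay, using HTRF on a TR-FRET reader. It removes the transfer and washing steps, and a week's curves fit on one 384-well detection plate.

Start with about 20,000 cells per well in 96-well plates, with PBS in the edge wells. Run ten threefold dilutions in triplicate at constant 0.1% DMSO, ideally from an acoustic or digital dispenser. Treat for an hour, lyse in 50 µl of supplemented kit buffer, and transfer 16 µl for detection. If your line needs HGF, serum-starve beforehand and finish the treatment with about 50 ng/ml for ten minutes. Titrate cell number first, because MET-amplified lines can overload the assay.

Twofold variation is fairly ordinary for cellular IC50s, and some will survive the switch. Keep confluence, serum and stimulation timing fixed, and use single-use HGF aliquots. Put vehicle, full inhibition controls and a capmatinib reference curve on every plate. If the reference drifts with your compounds, look at the cells or timing, while one compound drifting alone suggests its stock or dilution. Aim for Z′ above 0.5 and report geometric mean IC50s from three independent days.

AlphaLISA or MSD is better if signal is weak, while an in-cell Western is cheaper if your antibody is clean. Before retiring the gels, compare one curve side by side and check that total MET holds steady.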